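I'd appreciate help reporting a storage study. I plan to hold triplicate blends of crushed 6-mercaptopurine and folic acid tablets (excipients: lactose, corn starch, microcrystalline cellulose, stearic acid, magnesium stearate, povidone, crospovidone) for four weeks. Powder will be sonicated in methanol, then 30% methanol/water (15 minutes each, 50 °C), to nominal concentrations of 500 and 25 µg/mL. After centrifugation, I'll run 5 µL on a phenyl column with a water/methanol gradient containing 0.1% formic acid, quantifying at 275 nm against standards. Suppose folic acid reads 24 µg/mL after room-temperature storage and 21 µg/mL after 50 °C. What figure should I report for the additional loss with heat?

The difference between the readings is 3 µg/mL, and it represents heat-related loss provided both blends are extracted and detected equally well.

Excipients could contribute an overlapping peak, but lactose, starch, cellulose and the stearates absorb negligibly at 275 nm. Crospovidone is removed by centrifugation, and dissolved povidone absorbs mainly at much shorter wavelengths. A constant background would cancel in the subtraction. Heated lactose can form absorbing browning products, but shifting the result by even 1 µg/mL would require an appreciable amount eluting exactly with folic acid, which is unlikely in a dry blend.

Extraction deserves a look because folic acid is poorly soluble, could adsorb to the solids, and meets warm solvent and sonication. However, the room-temperature reading is 96% of nominal, which leaves little room for handling losses. Both blends receive the same brief treatment, and formic acid is encountered only during chromatography. Stearic acid might soften at 50 °C, but trapping an extra eighth of the drug is improbable after sonication in warm methanol, which dissolves it. Any reaction with lactose or povidone peroxides during storage is real loss and belongs in the result.

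Report an additional folic acid loss of 12% of nominal content after four weeks at 50 °C, from 96% to 84%, or 3 µg/mL in the extract. Expressed relative to the room-temperature sample, this is 3/24, or 12.5%. State which denominator is used.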